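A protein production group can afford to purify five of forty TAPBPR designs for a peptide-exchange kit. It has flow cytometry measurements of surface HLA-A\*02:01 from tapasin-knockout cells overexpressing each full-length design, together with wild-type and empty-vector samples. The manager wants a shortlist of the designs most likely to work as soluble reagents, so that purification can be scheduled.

Retest the designs as luminal domains fused to the HLA-G transmembrane domain before choosing. The kit requires engagement of folded MHC-I. Natively anchored TAPBPR stays largely inside cells, where it probably also chaperones nascent molecules, and even TN6, which cannot bind folded MHC-I, rescues there. The existing scores therefore cannot establish the required activity. The fusion reaches the surface, and its rescue is TN6-sensitive. Subtracting background and scaling gives (design − vector)/(wild type − vector). Provided chimeric TN6 scores near zero, shortlist by the chimeric scores, then confirm exchange with purified protein.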